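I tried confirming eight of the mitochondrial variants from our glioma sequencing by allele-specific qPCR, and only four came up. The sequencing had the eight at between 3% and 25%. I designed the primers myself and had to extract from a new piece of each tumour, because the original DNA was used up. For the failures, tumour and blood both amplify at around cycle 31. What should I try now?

I'd suspect the assays first. Matching signals at cycle 31 probably reflect background priming on wild-type DNA, so either the mutant primer works poorly or the new piece lacks the variant.

1. Test each assay with synthetic mutant template mixed into wild type at 0, 1, 3, 10 and 25%, matching your samples' mtDNA copy number. If 3% doesn't separate from zero, check the strand and that the variant sits at the 3′ end, then try an annealing gradient and a deliberate mismatch at the third base from that end. Include a non-selective mtDNA reaction, which should cross at roughly cycle 15 to 20 with a few nanograms. A much later signal suggests low input or inhibition.

2. If the standards work, suspect sampling, because gliomas vary regionally in subclones and purity. Check a known IDH1 or TERT mutation in the new extract. Any leftover sequencing library lets you test the original piece, though it retains library artefacts.

3. Review the original reads for strand bias, homopolymers, poor mapping and presence in blood. Errors and nuclear copies of mtDNA are likelier explanations at 3% than at 25%. Below about 5%, systematic errors can pass these checks even at high depth, so be wary of any failures in that range, especially transversions such as T>G, since real mtDNA mutations are mostly transitions.

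If the primers need more than one redesign, switch to digital PCR or deep sequencing of long-range mtDNA amplicons. Report anything still negative as unconfirmed in a second region, since that doesn't prove it false.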